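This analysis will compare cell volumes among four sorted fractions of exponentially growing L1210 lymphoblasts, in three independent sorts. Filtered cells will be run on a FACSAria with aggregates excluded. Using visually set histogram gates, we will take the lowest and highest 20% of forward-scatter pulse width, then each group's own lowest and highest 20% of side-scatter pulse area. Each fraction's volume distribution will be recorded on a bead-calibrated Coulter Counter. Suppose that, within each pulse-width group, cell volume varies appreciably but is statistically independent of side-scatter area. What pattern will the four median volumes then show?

Sizing by pulse width works best on single, roughly spherical particles whose diameter is appreciable relative to the laser beam height, so that transit time reflects size. Coulter sizing, calibrated on beads, additionally relies on particles behaving as electrical insulators. L1210 cells suit both methods, being round suspension cells roughly 10–13 µm across with intact membranes. Their approximately twofold volume range over the cell cycle gives about a 26% range in diameter, enough for the extreme pulse-width fifths to differ. Doublets would have to make up a substantial share of the wide fraction to dominate its median, which is unlikely after filtering and aggregate exclusion.

The second gate raises another possibility. Side scatter often increases with cell size, so it could separate volumes left unresolved by pulse width. That requires an association within each group, however, and the supposition excludes one. Under independence, selecting either side-scatter tail samples the parent group's volume distribution unchanged, however broad that distribution is. Setting the gates visually alters how many cells are collected without creating such an association.

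The four medians should therefore form two pairs. The two low-width fractions will share a smaller median, and the two high-width fractions will share a larger one. Within each pair, low and high side-scatter fractions will agree apart from sampling and measurement noise, each matching its parent group. This should recur in all three sorts, with the gap between pairs set by how well pulse width tracks volume.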